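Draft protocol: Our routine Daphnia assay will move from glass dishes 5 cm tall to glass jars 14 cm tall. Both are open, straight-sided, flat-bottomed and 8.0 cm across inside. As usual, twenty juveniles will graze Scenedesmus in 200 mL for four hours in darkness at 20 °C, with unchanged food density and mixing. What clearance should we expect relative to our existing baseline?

Comments: Moving a feeding assay to a taller container raises the question of whether the animals will use the space differently. Daphnia do clear less where depth is large relative to diameter, probably because extra climbing and resting reduce their encounters with food.

For that to happen, however, the water itself must change shape. At 8.0 cm across, 200 mL stands 4.0 cm deep in either vessel, giving a ratio of 0.5. The additional glass is all above the surface. Expect the baseline rate, within normal batch variation, and proceed as written.

1. Fill the grazed jars and grazer-free controls to 200 mL.
2. Incubate and mix on the usual schedule.
3. Count the algae, calculate clearance and compare it directly with the baseline.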